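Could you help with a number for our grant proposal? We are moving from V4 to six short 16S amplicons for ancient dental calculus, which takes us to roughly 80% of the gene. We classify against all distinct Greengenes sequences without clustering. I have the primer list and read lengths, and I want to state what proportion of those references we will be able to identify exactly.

Provisionally write about 40%, up from about 20% with V4. Combining regions sharply narrows the candidates, but most references keep a relative that differs only where you do not sequence, so even flawless reads cannot separate them.

That estimate rests on one panel, so calculate yours before submitting. Run your primers against the complete database in silico, allowing about two mismatches each. Trim to your reads, drop the primers, and group entries matching in all six regions, treating non-amplification as a separate state. Quote the fraction that amplify and stand alone.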